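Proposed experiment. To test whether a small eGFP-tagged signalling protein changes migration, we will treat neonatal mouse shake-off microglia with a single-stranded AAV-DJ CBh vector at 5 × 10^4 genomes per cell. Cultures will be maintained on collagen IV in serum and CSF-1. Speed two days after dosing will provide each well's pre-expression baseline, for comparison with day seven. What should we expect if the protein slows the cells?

Reviewer's comments. The design treats a period as inactive because methods of this general type are said to have a long lag. Lags, however, can vary with the exact tool and its surroundings. Whenever the real one is shorter than assumed, the "before" measurement already contains some of the treatment.

Your baseline relies on the belief that AAV needs five to seven days in microglia. If the protein is present on day two, the cells may be slow at both visits. The difference would shrink, and you could wrongly report that the protein does nothing.

This is a real possibility. Although AAV-DJ is a standard capsid, your vector design and dose can give low, even expression in these cultures within one to two days, without a detectable change in inflammatory markers. The speed is unexplained, and findings from other laboratories are mixed, so establish the onset yourselves.

Please count fluorescent cells at 24 and 48 hours, using the proposed dose and threefold steps on either side. Record the baseline before adding virus, and include matched wells given an eGFP-only vector. Check Nos2, Ptgs2 and Il1b in those wells against untreated cells, with LPS as a positive control. If early expression is confirmed, compare migration between the two vectors at 48 hours, finishing within four days of plating.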